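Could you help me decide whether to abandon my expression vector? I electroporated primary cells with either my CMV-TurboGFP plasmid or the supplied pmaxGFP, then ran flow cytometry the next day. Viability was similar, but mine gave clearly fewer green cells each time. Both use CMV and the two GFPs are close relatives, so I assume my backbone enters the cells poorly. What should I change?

Percent positive depends on how brightly each cell glows, because weak expressers are lost in autofluorescence. Simply replacing pmaxGFP's reporter with TurboGFP lowers both brightness and the count, so your backbone may be fine.

Before changing it, replace the kit plasmid's reporter with your exact insert, keeping the translation start context and position in the message. Electroporate equimolar amounts of your vector (A), this hybrid (B) and pmaxGFP (C) into your primary cells on several days. Gate on cells given a nonfluorescent plasmid.

For percentage and intensity, take A/B within each day as the vector effect and B/C as the reporter effect. Your present comparison multiplies the two together. If A equals B and both trail C, the insert explains the gap. If A trails B, try the promoter and intron first.

The evidence for this reporter effect is thin, so let B/C tell you its size in your cells. Look for positives merging into the negative peak, and blame entry only after measuring it, for example by plasmid qPCR on isolated nuclei.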